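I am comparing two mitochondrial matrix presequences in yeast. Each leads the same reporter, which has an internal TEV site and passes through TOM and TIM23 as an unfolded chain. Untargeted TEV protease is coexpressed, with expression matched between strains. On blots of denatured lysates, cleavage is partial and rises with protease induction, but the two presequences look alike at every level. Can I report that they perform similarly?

Your cleaved band comes from precursors that meet the protease before entering mitochondria. Such bands can mislead with peroxisomes, which import folded cargo and probably admit bound protease that keeps cutting inside. Your reporter unfolds to enter, so it leaves any bound protease behind, and the ordinary reading applies. Measure the cleaved fraction c, counting both precursor and mature uncut reporter as intact, and compare k_import/k_cut = (1 − c)/c at matched protease levels. Since cleavage is partial and responds to dose, you can report similar import rates within your replicates' precision.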